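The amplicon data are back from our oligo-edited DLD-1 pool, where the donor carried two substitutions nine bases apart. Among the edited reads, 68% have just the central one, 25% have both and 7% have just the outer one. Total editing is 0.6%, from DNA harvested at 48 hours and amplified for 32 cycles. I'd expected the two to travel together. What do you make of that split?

My best bet is that the cells often incorporate only part of the donor. The 5′ arm appears to be clipped internally and the 3′ arm trimmed from its end, so a central change survives more often than an outer one, even nine bases away. Your excess of central-only reads fits that. DLD-1 lacks functional MSH6, making mismatch repair a less likely explanation. If you used a nuclease, distance from the cut could produce the same bias.

I wouldn't trust the exact proportions yet, though. As fractions of all reads, you have about 0.41% central only, 0.15% both and 0.04% outer only. That last figure is within ordinary PCR and sequencing error, and could also include chimeras formed over 32 cycles. Leftover donor is still around at 48 hours and can prime during PCR, creating apparently edited reads, including doubles.

The quickest check is to look at other substitutions in your existing reads. If the same type of base change appears elsewhere at around 0.04%, the outer-only class is probably noise. Then sequence untreated DNA, both alone and spiked with donor, to measure error and donor artifacts. Reharvest the pool at day 7 to 10, use primers outside the donor, and run about 25 cycles with a high-fidelity polymerase. Use at least 300 ng of DNA, roughly 90,000 copies of the locus, so that rare classes are properly sampled. Real edits should persist and clearly exceed both controls.

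If the split holds and you used a short oligo without a nuclease, protect the outer change. In the 5′ arm, make the three linkages immediately 3′ of it phosphorothioate. These resist cutting between the changes, which protecting the end does not. In the 3′ arm, make the changed base a locked nucleic acid instead. You can also try a donor with the pair centered and at least 15 to 20 bases beyond each. The benefit in DLD-1 is uncertain, so test both strands, with and without protection, and compare the absolute frequency of doubles.

I wouldn't clone from this pool, since 0.15% of alleles means roughly one useful clone in 300 at best. A Cas9 cut between the two positions with a 100-base donor, or prime editing with both changes in one template, is a better route to clones.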